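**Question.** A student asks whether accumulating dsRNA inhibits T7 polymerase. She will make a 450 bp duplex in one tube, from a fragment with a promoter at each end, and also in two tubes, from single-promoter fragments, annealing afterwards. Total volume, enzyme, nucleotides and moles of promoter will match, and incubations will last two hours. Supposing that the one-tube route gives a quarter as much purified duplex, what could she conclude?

**Model answer.** One might object that two tubes hold more reagents, but the totals are matched.

However, only one arm makes enzymes traverse the same template in opposing directions. Wherever that happens, they probably disrupt each other's progress, and output can fall without any inhibition by the product.

Her one-tube arm thus differs in two ways: duplex accumulates during synthesis, and polymerases can meet head-on. The second would push the result in just the direction that her hypothesis predicts. She could conclude that this route yields less, but attributing the loss to dsRNA might credit it with an effect of template design.

In vitro, inward-facing T7 promoters give about three- to sevenfold less than outward-facing promoters with their own target copies, although both make duplex in one tube. A fourfold deficit sits within that range.

She should rebuild the one-tube template with promoters pointing apart across about 225 bp, into direct repeats of the target. Three terminators should follow each copy, because with RNase T1 trimming they give fewer apparent multimers than run-off ends. The single-promoter controls need the same terminators, and all templates should be linearized in the backbone. After annealing, she should treat both arms with DNase and RNase T1, purify, and compare full-length duplex. Only a deficit that persists would be grounds for pursuing product inhibition.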